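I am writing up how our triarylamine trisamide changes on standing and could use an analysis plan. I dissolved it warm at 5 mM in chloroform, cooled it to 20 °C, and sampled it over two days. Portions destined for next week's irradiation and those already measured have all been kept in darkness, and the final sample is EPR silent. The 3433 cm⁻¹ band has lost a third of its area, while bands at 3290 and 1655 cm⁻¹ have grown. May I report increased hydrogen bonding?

Yes, you can read the loss as hydrogen bonding in the normal way. That interpretation becomes unsafe once light has oxidised some of the triarylamine, because radical cations and their mixed-valence partners also drain the free band. Your material has stayed dark and shows no radicals. Solutions at this concentration can be metastable and assemble unaided, and the bands you see growing belong to ordinary stacks.

1. Obtain the integrated molar absorptivity ε from neutral solutions dilute enough that the free N–H area per mole no longer changes.

2. Integrate the 3433 cm⁻¹ band over the same limits at every time point to get A.

3. Compute α = 1 − A/(cℓε), where c is the total molecular concentration and ℓ is the cell path length.

4. Plot α against time since cooling, and state the concentration and thermal history alongside it.

Give the first value, the last value and their difference as estimates with ordinary measurement uncertainties. None of the present results needs to be described as an upper bound.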